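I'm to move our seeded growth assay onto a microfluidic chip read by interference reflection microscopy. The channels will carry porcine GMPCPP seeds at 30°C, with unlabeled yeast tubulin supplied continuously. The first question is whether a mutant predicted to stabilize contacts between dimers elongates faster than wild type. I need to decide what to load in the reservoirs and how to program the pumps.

Most people would send both proteins through the same concentration steps and compare neighboring channels. That is right if both grow at those steps. But an assembly-favoring mutant can be active and give no usable seeded growth in the wild-type range, and I can't expect new optics or pumps to change that. Yeast β-T238A needs about threefold less protein to avoid excessive nucleation, which takes it below where wild type grows.

The essential run is therefore a search with pure mutant. I'll program 1.0, 0.7, 0.5, 0.3, 0.2 and 0.1 µM, using fresh channels so that leftover polymer doesn't confuse things. A wild-type channel will tell me whether the seeds and buffer are good.

If I see clean extensions, I'll sample several concentrations across that range. Any that also support wild type give me a direct comparison. If there are none, I'll regress growth rate on concentration for each protein and compare the slopes.

If the whole search comes up empty, I could only guess why. The protein might assemble or aggregate away from the seeds, or it might be unable to start on them. A 1:1 blend with wild type is worth trying either way. It gives growth with α-V410A, though I have no assurance about my mutant, or that blending beats switching seeds.

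For that run, I'll deliver the blend and pure wild type at 0.5, 0.7 and 0.9 µM total. Three more channels get wild type at 0.25, 0.35 and 0.45 µM. The idea that wild type stops below about 0.5 µM is only bench lore, and these channels test it on my chip. I'll trust the blend if its seeds extend while those in the matching half-concentration channel stay bare.

I'll load the pure-mutant search first. Only if it finds no range will I blend, and those rates will go down under the blend's name.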